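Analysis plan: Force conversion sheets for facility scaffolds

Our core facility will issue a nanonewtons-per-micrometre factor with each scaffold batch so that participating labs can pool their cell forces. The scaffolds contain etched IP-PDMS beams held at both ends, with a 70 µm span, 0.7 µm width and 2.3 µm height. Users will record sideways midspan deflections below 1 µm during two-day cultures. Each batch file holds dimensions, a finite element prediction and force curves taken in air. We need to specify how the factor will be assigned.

The factor will be the stiffness measured in liquid. Air curves would overstate users' forces about sixfold, while finite elements would understate them about threefold.

For each batch, we will immerse identically etched beams and press them sideways at midspan by atomic force microscopy. We will compute k = k_c/[(S − 1)cos²θ], where k_c is the cantilever stiffness, θ is its tilt, and S is the force-curve slope on rigid substrate divided by that on the beam. Two days in warm medium alters k little, so each sheet will give one wet value to multiply by deflection.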